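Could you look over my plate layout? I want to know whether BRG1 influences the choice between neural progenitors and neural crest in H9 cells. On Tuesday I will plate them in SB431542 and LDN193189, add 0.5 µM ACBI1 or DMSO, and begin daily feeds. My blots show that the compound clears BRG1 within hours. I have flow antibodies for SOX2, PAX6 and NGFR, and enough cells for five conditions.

Begin dosing on Monday, 24 hours before induction, in pluripotency medium. A Tuesday start can look like vehicle even if you treat to the end. Leftover BRG1 may act in the first hours, or chromatin may change more slowly than the protein disappears. Which applies is unknown.

Use these five conditions, refreshing the medium daily:

1. Give DMSO throughout.
2. Give ACBI1 from day −1 to day 9 as your primary test.
3. Give it from day 0 to day 9 to test onset.
4. Give it from day −1 to day 0 to test pretreatment alone.
5. Give it from day −1 to day 3 to test early exposure.

In parallel wells, verify BRG1 loss and retained OCT4 and NANOG at induction, and BRG1 recovery a day after washout.

On days 6 and 9, count NGFR-positive cells lacking both SOX2 and PAX6, and measure PAX3 and MSX1 by qPCR. Expect a crest minority in conditions 2 and 5, although timing may differ in your line. Because ACBI1 also removes SMARCA2 and PBRM1, confirm with SMARCA4 knockdown begun 72 hours before induction.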